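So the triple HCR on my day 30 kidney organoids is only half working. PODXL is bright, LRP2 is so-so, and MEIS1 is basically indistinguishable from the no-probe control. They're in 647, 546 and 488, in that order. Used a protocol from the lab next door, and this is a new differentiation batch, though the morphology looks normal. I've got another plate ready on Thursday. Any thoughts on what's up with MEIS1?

Most likely MEIS1 is getting lost in the 488 channel. It's a transcription factor with much less RNA per cell than PODXL, and day 30 organoids have plenty of green autofluorescence. On Thursday I'd put MEIS1 in 647 and PODXL in 488, leaving LRP2 in 546. You can keep the probes, but you'll need hairpins with the matching initiators in the new colors, so order or borrow those today.

Next on my list is a reagent problem. Check that the MEIS1 probe is against human sequence, that its initiator matches the amplifier, and that both hairpins were snap-cooled separately. If PODXL is still bright with your 488 dye, the imaging is fine, although only reusing the same hairpins with a proven, matching probe tests that amplifier. I'd also raise MEIS1 and LRP2 probes to about 16 nM and amplify overnight. If MEIS1 has fewer than 20 probe pairs, a larger set is worth ordering.

The middling LRP2 could also mean that the borrowed protocol isn't permeabilizing enough. Look through your existing stacks for signal that fades toward the center. If it does, halve the organoids or cut cryosections, and clear any whole mounts before imaging. An hour or so in 4% paraformaldehyde at room temperature is a reasonable starting fixation, followed by methanol.

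Finally, this batch could have less MEIS1-positive stroma, which normal-looking tubules wouldn't reveal. Save a few unfixed organoids for qPCR against an earlier good batch, or stain sections with a MEIS1/2/3 antibody.

The most informative comparison on Thursday is the old and new color arrangements side by side, each with a no-probe control. Look between the tubules at high magnification, expecting scattered puncta. If MEIS1 appears in 647, you're done. If it stays blank but qPCR finds it readily, replace the probe set or use the antibody. If qPCR is low too, look at the differentiation. Bank the spare fixed organoids in methanol at −20°C so another attempt doesn't cost you a month.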